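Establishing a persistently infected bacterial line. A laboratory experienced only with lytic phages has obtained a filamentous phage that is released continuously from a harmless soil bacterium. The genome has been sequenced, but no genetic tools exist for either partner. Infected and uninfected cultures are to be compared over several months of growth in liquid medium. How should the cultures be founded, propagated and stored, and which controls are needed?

Found both treatments from one phage-free clone and passage the infected cells themselves, since they survive and release phage, though maintaining the infection may require fresh hosts.

1. Confirm by PCR that the ancestor lacks the phage. Expose an exponential culture to filtered phage at a multiplicity of about 10, and mock-infect another.
2. Streak to single colonies three times to remove carried-over phage. Confirm infection by PCR and by spotting filtered supernatant on the ancestor, expecting turbid zones. If none form, use qPCR on DNase-treated supernatant.
3. Found at least six lines per treatment from separate colonies. Transfer 1:100 at a fixed interval that lets both reach saturation, giving about 6.6 generations per transfer.
4. Check whether the phage integrates. If not, most lines could lose it, probably through imperfect inheritance. Adding about 1% uninfected ancestral cells, grown from frozen stock, to each inoculum can maintain M13. This phage may differ, so pilot several fractions, including zero, and use the lowest that retains it. Supplement controls equally, since this adds gene flow.
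5. Freeze founders and weekly samples in 15 to 20% glycerol at −80°C. Keep phage filtrates at 4°C with frozen backups, and avoid chloroform, which inactivates filamentous phages.
6. Carry sterile blanks, handle uninfected lines first with filter tips, and test them weekly by PCR. Clean with bleach, since ethanol is unreliable.
7. Every week or two, measure phage output and test about 20 restreaked colonies per infected line, because without a selectable marker, cured or resistant cells can spread while growth looks unchanged. Record any loss as a result.

At the end, assay evolved lines beside revived founders. Include freshly infected ancestor and any spontaneously cured clones to separate the immediate effects of infection from evolved changes.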